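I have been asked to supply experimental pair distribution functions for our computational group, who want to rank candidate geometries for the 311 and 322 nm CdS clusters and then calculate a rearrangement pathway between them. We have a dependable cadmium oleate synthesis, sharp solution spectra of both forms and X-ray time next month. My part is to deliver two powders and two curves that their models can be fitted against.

A PDF arises from the atom pairs in everything the beam crosses, so it describes the powder after washing, drying and waiting. Oleate clusters can partly become ordinary quantum dots during purification. Their longer-range correlations would reward oversized, overly ordered models, and the calculated pathway would inherit the wrong endpoints. Our solution spectra cannot rule this out.

1. I will make the cadmium precursor with phenylacetic acid from the outset, since those clusters tolerate purification better. This is the choice that matters most.

2. I will begin with the oleate conditions of 4:1 cadmium to sulfur, 30 mmol/kg sulfur in octadecene, and 180 °C for 20 minutes under nitrogen. I must adjust for solubility and reactivity, stopping before dots nucleate.

3. I will incubate two portions until absorption stops rising. The oleate guide is about 20 hours at 4 °C for 311 nm, or 60 °C for 322 nm.

4. On aliquots, I will try three volumes of isopropanol per volume of toluene and also an aprotic antisolvent, as alcohols can favor 311 nm. I want the fewest washes that remove free ligand. Spectra before washing, after every wash and after drying must show an unmoved peak about 10 nm wide, without new longer-wavelength absorption.

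5. I will dry quickly under vacuum and measure promptly, controlling each powder's temperature throughout. Solids can go from 322 to 311 nm at 15 °C and return at 50 °C, so sharing a cold box could leave me with the same endpoint twice. I will time the conversion beforehand.

6. After scattering, I will repeat the spectra and confirm that sharp correlations end by 10–20 Å. Both curves should peak near 2.46 and 4.15 Å and differ mainly at 5–17 Å, with the 8 Å feature split only for 322 nm.

The evidence for phenylacetate is qualitative and varies between labs, so these checks decide what I hand over. I will also tell the modelers that matching absorption does not prove both ligands give identical cores.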